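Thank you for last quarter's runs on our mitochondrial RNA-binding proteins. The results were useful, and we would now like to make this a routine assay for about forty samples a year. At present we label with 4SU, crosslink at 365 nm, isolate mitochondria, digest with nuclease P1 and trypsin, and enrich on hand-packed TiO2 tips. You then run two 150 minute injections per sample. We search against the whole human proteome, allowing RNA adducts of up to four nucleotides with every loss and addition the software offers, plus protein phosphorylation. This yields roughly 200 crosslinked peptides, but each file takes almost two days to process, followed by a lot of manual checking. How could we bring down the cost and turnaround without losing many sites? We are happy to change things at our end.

I'd narrow the search first, which should cut processing to hours, then drop the second injection.

- Use MitoCarta plus contaminants and other proteins detected in your input.
- Allow two nucleotides, require one 4SU, and keep only adducts seen among your confident hits, including H2S loss. Retain the single 4SU diphosphate (+385.9916 Da) alongside the monophosphate (+306.0253 Da), as it can be the commonest adduct even though P1 leaves monophosphates.
- Remove variable phosphorylation, but filter out phosphopeptide spectra with a quick conventional search, since TiO2 enriches them.
- Apply a 1% crosslink-specific false discovery rate, and inspect only new or borderline sites, checking fragment ions to exclude a peptide phosphate in diphosphate matches. OpenNuXL is worth trying if processing remains slow.

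Test this on last quarter's files, aiming to retain about 90% of validated sites, and allow three nucleotides if you fall short. If the second injection adds under about 10%, drop it to halve instrument time, then trial a 90 minute gradient.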